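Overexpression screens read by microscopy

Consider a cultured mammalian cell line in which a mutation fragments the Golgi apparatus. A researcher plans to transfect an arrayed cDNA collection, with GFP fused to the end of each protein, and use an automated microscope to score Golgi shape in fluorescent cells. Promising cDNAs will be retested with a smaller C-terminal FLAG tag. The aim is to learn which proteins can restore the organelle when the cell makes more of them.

Changing tags looks like independent confirmation, but both constructs alter the protein's C-terminus, and unrelated tails can have the same effect. In histone H3K36R budding yeast on caffeine, the kinase Sgv1 suppresses with a vector-derived or Myc tail, whereas the wild-type gene fails. About ten foreign residues can be enough. The effect is established in that system, and in mammalian cells it is a reason to check even a small tag.

First, sequence the insert–vector junctions and translate to the first stop, recording every residue lost or gained. Next, and most importantly, build the full-length, untagged coding sequence with its own stop codon in the same vector. Keep the promoter and 3′ UTR constant, and identify transfected cells with a separately expressed marker in all wells. Score this construct beside empty vector and both fusions on the same plate.

Comparable rescue supports an effect of extra normal protein. If only the fusions rescue, retain the candidate and compare protein levels before claiming altered function. Name the exact construct that works, and reserve the dosage conclusion for genes that rescue untagged.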